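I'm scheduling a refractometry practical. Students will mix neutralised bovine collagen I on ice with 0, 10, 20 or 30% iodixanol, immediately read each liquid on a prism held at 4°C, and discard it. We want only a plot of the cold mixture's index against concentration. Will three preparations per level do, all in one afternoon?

Whenever one component swamps the rest, its minor side effects can become major ones. The reducing agent TCEP can silence a succinate transporter, probably by binding weakly while vastly outnumbering the substrate. Your collagen is similarly swamped, and even 3% iodixanol can prevent it from gelling at 37°C until the additive is removed. Anyone wanting a gel should set it first or crosslink it covalently.

That only spoils a measurement that depends on setting, however. Your students will read fresh, cold mixtures, which would be liquid with or without iodixanol, and then throw them away. Keep the single afternoon, make three independent preparations per level, and fit a straight line to the readings.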